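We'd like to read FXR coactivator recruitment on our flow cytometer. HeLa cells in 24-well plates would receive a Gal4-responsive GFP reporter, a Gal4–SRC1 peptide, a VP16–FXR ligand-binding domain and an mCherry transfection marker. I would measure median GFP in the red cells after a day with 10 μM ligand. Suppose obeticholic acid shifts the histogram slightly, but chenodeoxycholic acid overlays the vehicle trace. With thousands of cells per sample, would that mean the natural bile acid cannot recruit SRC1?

No. That is the pattern to expect from these hybrids in HeLa cells when no RXR is added. Obeticholic acid produces a weak SRC1 response, and chenodeoxycholic acid at your concentration produces none, yet both work once RXR is cotransfected. Having Gal4 anchor the peptide to DNA does not remove this need. Nor does collecting more events, because the cytometer only reads out the interaction taking place in the cells.

Here is how to get an answer you can interpret.

First, obtain a plasmid expressing RXR without a Gal4 or VP16 fusion. Make two transfection mixes, one containing it and one containing an equal mass of empty vector.

Second, set the amounts. The 96-well luciferase recipe uses 5 ng of each hybrid and 50 ng reporter, so multiply by about six for your larger wells and keep mCherry constant. For RXR, the corresponding first guess is 30 ng, scaled from a 5 ng dose used in transactivation assays. Try amounts on either side and keep the lowest that is effective.

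Third, treat cells from each mix with vehicle, obeticholic acid and chenodeoxycholic acid on the same plate. Acquire them with identical gates and detector settings.

Fourth, run those treatments on cells given RXR and the Gal4 hybrid with empty VP16 vector. This shows whether a GFP shift needs your FXR fusion.

Fifth, compare the vehicle medians between mixes before looking at ligand-to-vehicle ratios. A general rise in green fluorescence is different from a ligand response.

An FXR-dependent shift that emerges only with RXR means the original setup was hiding an active ligand. RXR could be improving FXR's binding of ligand or peptide, or it could be helping to hold the peptide itself. In either case, write that chenodeoxycholic acid recruits SRC1 in the presence of RXR, and carry the same RXR dose through all later samples.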